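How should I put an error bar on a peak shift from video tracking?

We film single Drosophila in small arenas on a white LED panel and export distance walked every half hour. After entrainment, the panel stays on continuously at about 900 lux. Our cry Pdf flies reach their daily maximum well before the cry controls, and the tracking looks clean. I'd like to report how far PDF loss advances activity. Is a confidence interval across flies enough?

Best answer: That interval would support "activity peaked earlier at 900 lux." For anything broader, you need to vary the panel's brightness. Flies lacking CRY still receive light through the visual system, and when PDF signaling is also missing, their phase depends on intensity. Dimming the panel could turn your advance into a delay of several hours while the controls stay almost still. This is a property of the flies, so it applies to cameras as much as to beam counters.

1. Set up roughly 30, 300 and 1,000 lux, measured where the flies walk, with about 30 flies of each genotype per setting. Note the LED type and ideally the irradiance, since lux compares poorly across spectra.
2. Give everyone the same entrainment and temperature. Check that brighter panels aren't warming the arenas.
3. Film nine days of constant light. Fit a cosine to each fly's day-two distances and take its peak. A regression over the whole recording is unreliable because the mutant rhythm dies away after four or five cycles.
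4. Tabulate period and rhythmicity for every group. Expect over half the double mutants to score arrhythmic across days three to nine. They also run about two hours fast, which contributes to an early peak.
5. Find circular means, then compute ((mutant − control + 12) mod 24) − 12 at each setting. Negative values mean earlier.
6. Resample flies within groups to get intervals on these differences and on their change between settings. If a jump nears twelve hours, its direction is ambiguous, so add a setting in between.
7. Run everything again, as runs can disagree by two or three hours.

Call it a general advance only if the difference stays negative across settings. Saying that the clock itself moved would also require measuring PER cycling and localization in clock neurons.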